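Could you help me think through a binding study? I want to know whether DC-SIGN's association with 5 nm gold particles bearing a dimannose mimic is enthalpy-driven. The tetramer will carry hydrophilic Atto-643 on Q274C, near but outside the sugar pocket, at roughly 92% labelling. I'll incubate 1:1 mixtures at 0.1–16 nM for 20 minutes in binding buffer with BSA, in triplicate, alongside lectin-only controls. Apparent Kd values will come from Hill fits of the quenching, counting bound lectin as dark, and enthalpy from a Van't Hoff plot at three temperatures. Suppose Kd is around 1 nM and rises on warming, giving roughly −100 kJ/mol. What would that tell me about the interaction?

It would tell you that binding is enthalpy-driven and pays an entropic cost. A Kd of 1 nM corresponds to a ΔG of about −51 kJ/mol at 25 °C, so a ΔH of −100 kJ/mol leaves an unfavourable −TΔS of roughly +50 kJ/mol. That would fit several of the tetramer's sites engaging sugars while the partners and linkers lose freedom, although it doesn't count the contacts.

Could apparent affinities from a labelled mutant at three temperatures mislead you? The dye would have to contribute tens of kJ/mol to change the conclusion, which is implausible for a hydrophilic label outside the pocket. Your lectin-only controls account for its brightness changing with temperature. The Hill midpoint of a 1:1 titration differs from the true Kd, but a roughly constant factor shifts the Van't Hoff intercept, and hence the entropy, while leaving the slope alone.

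Three temperatures won't reliably reveal curvature, so you get an average enthalpy over that range. The trend is large, though: −100 kJ/mol means Kd rises nearly fourfold per 10 °C. A 20% error in that ratio would move ΔH by only about 15 kJ/mol, whereas ΔH would have to halve before entropy even became favourable.

None of these effects is big enough to overturn the reading. You would have tight, strongly exothermic binding, driven by enthalpy, with about half of that gain offset by entropy.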